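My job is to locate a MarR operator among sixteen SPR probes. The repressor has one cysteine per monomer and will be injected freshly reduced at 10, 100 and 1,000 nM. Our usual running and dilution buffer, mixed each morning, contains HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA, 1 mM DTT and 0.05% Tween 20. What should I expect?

A protein that can link to itself makes me pause when the readout is mass, because joined molecules may swamp a selective signal. An oxidized MarR repressor with just one cysteine can respond strongly on every probe, probably through disulfides between dimers.

That requires the cysteines to oxidize, though. Mine start reduced and stay in fresh 1 mM DTT through dilution and injection, which are the recommended conditions for this mapping.

I expect operator-bearing probes to stand above the rest, perhaps only at the higher concentrations if affinity is modest. I'll run the screen as written, normalize to Rmax, then truncate and align the positive probes to define the site.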